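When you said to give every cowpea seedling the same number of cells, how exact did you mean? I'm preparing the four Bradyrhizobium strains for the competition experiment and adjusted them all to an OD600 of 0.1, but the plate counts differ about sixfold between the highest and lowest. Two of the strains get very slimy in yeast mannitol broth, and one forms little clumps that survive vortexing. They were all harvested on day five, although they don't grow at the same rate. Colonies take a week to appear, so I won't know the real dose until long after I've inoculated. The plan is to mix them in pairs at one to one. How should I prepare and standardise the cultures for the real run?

Within about twofold is fine, provided you measure the ratio that actually went in. Sixfold is too much for a competition experiment. Slime and differing growth phases distort the relationship between OD and viable cells, while clumps make plate counts underestimate cell numbers.

Stagger the starts so all four reach mid-log together, around OD600 0.3 to 0.6, at 28°C and 200 rpm. Try arabinose gluconate medium, which usually gives less slime. Pellet at about 8,000 g for ten minutes and wash twice in saline with 0.01% Tween 80. Let clumps settle for ten minutes and take the upper suspension, treating all strains alike. If clumps persist, use a 5 µm filter before reading the OD.

Calibrate OD against plate counts for each strain on two or three cultures prepared exactly this way. If time is short or the calibration wanders, use a bacterial counting chamber on the day, though this includes dead cells.

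Dilute each strain to a million cells per ml, mix equal volumes and give 1 ml per seedling promptly. Plate each suspension in triplicate just before mixing, then analyse nodule occupancy against that measured input ratio, so the week's delay won't matter. Include single-strain controls, and add 1:10 and 10:1 mixtures for the clumping strain if its counts stay unreliable.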